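A filter designed around strong, ordinary examples removes real ones that happen to be faint on its chosen measure. The genome program SKA2, for instance, treats DNA fragments read fewer than five times as errors. With shallow sequencing, many true fragments are that rare, so differences vanish and bacteria look misleadingly alike. Whatever a filter rejects is easily mistaken for something that was never there.

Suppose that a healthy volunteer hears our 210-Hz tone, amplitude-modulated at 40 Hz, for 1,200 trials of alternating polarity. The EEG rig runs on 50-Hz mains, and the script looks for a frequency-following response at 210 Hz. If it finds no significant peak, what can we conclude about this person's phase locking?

The carrier test, like the fragment count, lets one number decide what exists. Yet the tone includes sidebands at 170 and 250 Hz, and healthy listeners occasionally respond detectably only at a sideband. Declaring phase locking absent could therefore mislabel a normal volunteer. Whereas SKA2 needs a lower cutoff, we need an additional target.

1. Select 170 and 210 Hz for everyone, dropping 250 Hz as a mains harmonic.
2. Subtract the two polarity averages, since adding them cancels both targets.
3. Divide each target's power by the mean of 20 nearby noise bins, and accept either ratio above 4.05.
4. If neither passes, review noise and trial count, and write "not detected" without inferring impairment.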